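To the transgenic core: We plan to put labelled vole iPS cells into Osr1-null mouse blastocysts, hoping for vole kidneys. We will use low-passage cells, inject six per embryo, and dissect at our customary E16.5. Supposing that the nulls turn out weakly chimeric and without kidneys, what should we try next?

Your design leaves several days unobserved after the organ should appear, and differences can be erased during such a wait. Yeast geneticists meet this when they hold cells in meiosis: some mutants recover chromosome pairing, probably as DNA breaks accumulate, and their original defect is obscured.

In your litters, waiting could instead change which embryos remain. Rat cells rescue this host only above roughly 30–40% tail chimerism, and those embryos do not outlast about E14.5. If vole cells behave similarly, you would recover only weak chimeras and might blame a good line. That is only a suspicion for voles, but if it is right, injecting more cells could simply kill more embryos.

We would repeat the injections and collect at E13.5. Record viability and genotype, measure labelled tail cells by flow cytometry, and plot kidney number against that percentage to find your own threshold. Strong chimeras with kidneys, present then but missing at E16.5, would point to selective loss. Give some kidneys five to seven days in filter culture to assess differentiation.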